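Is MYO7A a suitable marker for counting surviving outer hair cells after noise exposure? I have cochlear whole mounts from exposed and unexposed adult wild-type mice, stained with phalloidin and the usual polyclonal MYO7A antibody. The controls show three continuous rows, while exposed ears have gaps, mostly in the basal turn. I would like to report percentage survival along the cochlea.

Yes, go ahead. Myo7a is troublesome in basal outer hair cells when its standard promoter is used to drive a transgene. That fragment follows only the canonical isoform, which those cells barely express, so living cells can remain unlabeled. You are staining endogenous protein in wild-type mice. The usual antibodies recognize several isoforms together and label hair cells throughout the cochlea, as your controls show.

Trace the length of each cochlea and select matching positions in the apical, middle and basal turns. Collect confocal stacks through the full depth of the hair cells with consistent settings. While blinded to exposure, count MYO7A-positive outer hair cells over a fixed length, such as 200 micrometers, keeping inner hair cells in a separate tally. Check gaps in the phalloidin channel, where a lost cell should leave a supporting cell scar and no bundle.

At each position, calculate survival as 100 times the exposed count divided by the mean control count. Average replicate fields within each mouse, and use the mouse as your statistical unit.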